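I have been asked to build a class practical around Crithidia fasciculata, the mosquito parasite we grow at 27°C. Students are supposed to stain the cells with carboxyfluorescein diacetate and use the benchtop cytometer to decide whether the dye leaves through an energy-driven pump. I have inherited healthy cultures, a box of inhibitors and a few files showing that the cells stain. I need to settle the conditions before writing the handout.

My instinct is to do everything at 27°C, but good growth doesn't guarantee good contrast. If the controls hardly lose dye in half an hour, blocked cells will look the same and the class will conclude that there is no pump. T. cruzi epimastigotes have this problem, and their response to inhibitors can be several times larger at 37°C. I don't know whether Crithidia behaves likewise or even tolerates that heat. I'll therefore pilot 37°C beside 27°C, with a viability check on every warm treatment.

Weak doses could also fool me. I'll borrow the T. cruzi amounts and titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, all in RPMI with vehicle controls. The energy tubes need a 60-minute head start in 40 mM azide or 1 mM iodoacetic acid, and they and their controls must remain in glucose-free PBS. I'll add a pair with and without glucose.

Each tube gets a million cells, 5 µM dye and its transport inhibitor or vehicle for 30 minutes at its assigned temperature. I'll save some on ice at that point, since otherwise I can't tell greater uptake from blocked exit. The rest gets 10 minutes at 1,000 × g, then prewarmed dye-free medium with the same inhibitor for 30 minutes at the same temperature. After a last spin, the cells wait in cold PBS on ice.

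Every matched control sets its own gate at the 95th percentile, and I subtract its positive percentage from the treated one. From the medians I want treated divided by control for inhibition, and loaded divided by post-efflux for export.

If warming widens the gap in healthy cells, the class will use 37°C for detection and 27°C for the insect condition. Warming doesn't help every dye or treatment, so any substitution needs another pilot. The handout can claim ABCC-like activity at most.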